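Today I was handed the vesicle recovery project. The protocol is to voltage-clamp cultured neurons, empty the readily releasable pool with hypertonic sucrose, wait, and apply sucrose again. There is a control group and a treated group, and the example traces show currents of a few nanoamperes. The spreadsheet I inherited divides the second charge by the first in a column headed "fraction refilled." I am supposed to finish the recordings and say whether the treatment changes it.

That heading assumes the recording is equally good during both responses. But sucrose can itself push access resistance up, and with nanoamperes flowing, I would lose driving force and mistake the smaller response for missing vesicles. A twofold rise is plausible, though poorly established, so I need my own numbers.

Checking at break-in and at the end could miss a rise that reverses. I will put a −5 mV step about 100 ms before each application and divide its size by the capacitive peak. I will also compensate where stable, choose exclusion limits now, and log both resistances and their ratio.

How much could it matter? Passing 2 nA through 15 MΩ of uncompensated resistance costs 30 mV. For errors like that, I will see how the answer shifts after applying I/(1 − I × R/V) to the current magnitudes, with V the nominal driving force, before plateau subtraction and integration.

I am renaming the column "relative recovery." Even that comparison needs similar resistance changes and response sizes in both groups.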